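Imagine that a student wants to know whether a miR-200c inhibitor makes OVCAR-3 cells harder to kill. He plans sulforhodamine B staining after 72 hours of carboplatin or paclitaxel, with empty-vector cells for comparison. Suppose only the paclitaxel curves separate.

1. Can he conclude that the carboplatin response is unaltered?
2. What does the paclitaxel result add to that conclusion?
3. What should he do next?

1. Carboplatin resistance in these cells is unseen after 72 hours of exposure but exceeds tenfold after 120 hours. He therefore cannot conclude that the response is unaltered.

2. It adds no support. Paclitaxel resistance shows earlier, and detecting it does not mean that the assay ran long enough for carboplatin.

3. He should run 72-hour and 120-hour exposures together, with untreated wells growing throughout. After normalizing each line to its own untreated wells, he should calculate IC50(inhibitor)/IC50(vector) and report both ratios with their exposure times and confidence intervals.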